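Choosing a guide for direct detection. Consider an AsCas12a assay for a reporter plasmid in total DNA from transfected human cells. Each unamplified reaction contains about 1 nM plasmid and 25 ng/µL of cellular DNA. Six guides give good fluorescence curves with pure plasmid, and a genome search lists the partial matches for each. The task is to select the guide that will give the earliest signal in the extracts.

Counting matches is insufficient. Cas12a pauses at decoys carrying a PAM and matching seed, but equally frequent decoys can slow different guides by severalfold different amounts. Examine the seed, the first eight spacer bases beside the PAM, as written in the guide. Prefer roughly five or more purines, then low GC supplied mainly by adenine. Avoid pyrimidine-rich seeds, especially uracil-rich ones, which tend to be slowed most. Because exceptions occur, test the shortlist in untransfected-cell DNA spiked with plasmid, and choose the shortest time to half of the control-subtracted fluorescence plateau.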